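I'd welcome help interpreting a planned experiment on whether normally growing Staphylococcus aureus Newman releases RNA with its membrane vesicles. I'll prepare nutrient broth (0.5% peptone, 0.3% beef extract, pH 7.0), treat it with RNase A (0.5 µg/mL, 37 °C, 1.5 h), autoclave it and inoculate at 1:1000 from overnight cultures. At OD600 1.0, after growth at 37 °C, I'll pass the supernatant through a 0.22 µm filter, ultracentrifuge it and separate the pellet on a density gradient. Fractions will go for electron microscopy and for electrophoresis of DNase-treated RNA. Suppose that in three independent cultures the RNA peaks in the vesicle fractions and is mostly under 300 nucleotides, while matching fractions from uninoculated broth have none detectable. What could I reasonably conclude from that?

Let's start with what this purification relies on. It was developed largely for Gram-negative vesicles, and needs particles that pass a filter, pellet and then band at a membrane-like density. S. aureus vesicles have those properties despite the thick wall they emerge through. Free RNA and ribosomes from lysed cells are much denser, so a well-resolved gradient should separate them from the vesicles we see by microscopy.

We also need the RNA to be bacterial, and beef extract could contribute some. The blank has no vesicles to carry adsorbed medium RNA, so it is not a perfect control. But RNase A should reduce that RNA mostly to very short oligonucleotides, which are unlikely to explain a reproducible signal extending over tens to hundreds of nucleotides.

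Could the pretreatment disturb growth? We are adding 0.5 µg/mL of protein to roughly 8 mg/mL of nutrients, then autoclaving it. Any surviving activity stays outside the cells, and S. aureus secretes its own potent nuclease anyway, so abnormal growth is implausible. Those nucleases could trim exposed RNA, however, which limits what we can infer from its length.

We can reasonably conclude that Newman growing under these conditions releases RNA that copurifies with its membrane vesicles, and that the recovered RNA is mostly under 300 nucleotides. We have not shown that it is inside the vesicles, selectively packaged, or made of intact small RNAs. RNase treatment with and without detergent would test enclosure, and sequencing would identify the RNA.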